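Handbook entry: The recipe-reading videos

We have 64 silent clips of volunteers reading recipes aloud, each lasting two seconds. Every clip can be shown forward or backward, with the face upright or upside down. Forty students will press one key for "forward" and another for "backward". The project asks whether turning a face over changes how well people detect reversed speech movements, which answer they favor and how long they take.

A quick run with all four versions shuffled together could credit face processing with bias and slowing produced by the trial order. Students may associate upright with "forward", and unpredictable flips may especially delay inverted responses.

1. Run twenty students upright first and twenty inverted first, changing orientation once, at a rest. This matters most, because it removes trial-to-trial flips while balancing practice.
2. Randomize direction within each half, using equal numbers, so that guessing gains nothing.
3. Use identical recordings in both halves and note blinks, which make direction easier to see. Blinkless clips attract "forward" answers.
4. Unlock the keys when the clip ends, so that exposure is equal.
5. Find each student's "forward" rates for forward (H) and backward (F) clips per orientation. Using the inverse cumulative normal z, separate skill, d′ = z(H) − z(F), from preference, c = −[z(H) + z(F)]/2.
6. Compare d′, c and log times across orientations, checking for order effects. Test c against zero to catch a shared preference.

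The upright advantage in d′ should remain. Support for the explanation is thin, and small bias or speed gaps may persist, so inspect their confidence intervals.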